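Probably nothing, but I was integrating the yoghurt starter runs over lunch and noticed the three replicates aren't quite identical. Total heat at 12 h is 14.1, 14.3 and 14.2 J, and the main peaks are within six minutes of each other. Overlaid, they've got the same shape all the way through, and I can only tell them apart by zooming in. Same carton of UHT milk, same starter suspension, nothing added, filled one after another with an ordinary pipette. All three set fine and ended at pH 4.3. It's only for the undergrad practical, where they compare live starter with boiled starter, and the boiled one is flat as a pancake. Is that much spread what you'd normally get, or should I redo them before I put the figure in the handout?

That spread is normal, and there's no need to redo them. Your totals average 14.2 J with a standard deviation of 0.1 J, or about 0.7%, which is very good for a live culture. Pipetting milk can account for that much by itself, and six minutes between peaks is what you might expect from filling and loading the ampoules one after another. The matching shapes, final pH and flat boiled control all say the experiment worked.

For the handout, I'd overlay all three live traces with the boiled one on the same axes, and caption it "Total heat at 12 h was 14.2 ± 0.1 J (mean ± SD, n = 3)", adding the temperature and sample volume. Mention that the three curves overlap, or the students may think there's only one. Their own runs will probably scatter more than yours, so it's worth telling them that the contrast between live and boiled starter is what to look for.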